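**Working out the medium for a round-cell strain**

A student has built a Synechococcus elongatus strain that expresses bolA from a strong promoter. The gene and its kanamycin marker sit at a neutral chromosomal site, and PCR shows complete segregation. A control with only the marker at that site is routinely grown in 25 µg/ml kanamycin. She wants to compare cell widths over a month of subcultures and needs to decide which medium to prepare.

Growth and shape data from an overexpressor arise from the amount of protein in each cell, so the choice of medium follows from whether the antibiotic can change that amount.

1. At steady state, the protein level is roughly P = E + nq. Here E is the endogenous amount, n is the number of construct copies, and q is the amount each copy contributes.

2. A dosage-sensitive protein has some limit L above which cells fail. A lasting culture therefore needs n to stay below (L − E)/q.

3. On a replicating plasmid, n varies among cells, and each copy also supplies resistance. More antibiotic probably favors cells with more copies, pushing P past L. Such strains may last only at about a tenth of the empty-vector dose, and they need a downward titration judged over several subcultures.

4. This student's construct is in the chromosome and fully segregated. Every chromosome copy already carries it, so n simply equals the number of chromosomes. There is no independently replicating plasmid to enrich and no remaining wild-type chromosome to replace.

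5. The link from dose to copy number in step 3 is therefore absent. Lowering kanamycin would not be expected to lower P, and the dose that suits the marker-only control is the right choice.

She should prepare the usual medium with 25 µg/ml kanamycin. She can then inoculate replicate cultures of both strains at equal density, grow them under the same light, and transfer them on her normal schedule. An immunoblot against the control will establish whether BolA is elevated, and widths should be measured at matched growth stages.

If the strain proves sickly, the equation points to q, the output per copy, and she could try a weaker promoter. Nothing in the present design calls for an antibiotic dilution series.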